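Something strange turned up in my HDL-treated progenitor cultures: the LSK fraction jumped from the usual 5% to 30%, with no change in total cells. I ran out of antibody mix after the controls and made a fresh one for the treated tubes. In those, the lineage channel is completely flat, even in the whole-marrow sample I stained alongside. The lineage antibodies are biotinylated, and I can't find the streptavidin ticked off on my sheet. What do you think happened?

You almost certainly left the streptavidin out of the second mix. Biotinylated antibodies give no signal without it, so every cell fell into the lineage-negative gate, and lineage-positive cells carrying Sca-1 and c-Kit were counted as LSKs. The whole marrow is the giveaway, as most of it should be strongly lineage positive regardless of what HDL does. Don't use the 30% figure.

The quickest check is to reanalyse your controls with the lineage gate removed, comparing Sca-1 and c-Kit double positives as a percentage of live singlets in both groups. If the controls rise to about 30%, that explains the jump. If the treated samples remain higher, there may be a real difference, or the two mixes may differ in other ways. Sca-1 is also readily induced by inflammatory signals, so a difference that survives a proper restain calls for an endotoxin test on the HDL.

If you still have the stained cells, wash them, add the streptavidin conjugate at your usual dilution for 15 to 20 minutes on ice in the dark, wash again and rerun. Try the whole marrow first, since a restored lineage signal confirms the diagnosis. If it stays flat, the biotin cocktail may have been omitted, so restain with both steps. Should that fail too, check the streptavidin vial and detector using biotin-antibody-loaded compensation beads. Rerun the controls in the same session, and treat cells that have sat overnight as a diagnostic only.

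If the cells are gone, the lineage information can't be recovered from the files, though your total counts still stand. Restain any spare wells or repeat the culture, using one master mix for every tube with 10 to 20% extra. Add the streptavidin as a separate step after washing out the biotinylated antibodies, or switch to a directly conjugated cocktail. Run the whole-marrow tube first next time, so you spot a missing reagent while the samples can still be fixed up.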